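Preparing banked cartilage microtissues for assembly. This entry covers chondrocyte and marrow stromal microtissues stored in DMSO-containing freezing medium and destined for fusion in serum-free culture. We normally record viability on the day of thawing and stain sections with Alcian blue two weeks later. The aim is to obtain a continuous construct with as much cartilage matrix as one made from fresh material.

1. Choose young microtissues, around five days old, because older ones fuse less well. Thaw at 37 °C and warm all washes.
2. **Put each 1 mL into 10 mL of DMSO-free medium containing 90% serum.** This removes DMSO while maintaining protein. Going directly to serum-free medium can kill surface cells, presumably by oncotic shock, leaving enduring glycosaminoglycan-poor seams.
3. **Soak in 50% serum, then 10%, for five minutes apiece**, so that protein falls gradually. Wash and resuspend in serum-free chondrogenic medium.
4. Wash stocks frozen in commercial serum-free solution stepwise too. Human serum albumin at 2.25, 1.25 and 0.25 mg/mL is an alternative, but needs validation because it supplies far less protein.
5. Inspect surfaces by confocal live/dead imaging against an ethanol-killed control, since high overall viability can hide a dead rim. Replace affected batches where possible.
6. Fuse at 2% oxygen, as 20% also leaves joints pale.
7. Because the evidence is limited, first compare joints and stained area at fourteen days with matched directly diluted and never-frozen material.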